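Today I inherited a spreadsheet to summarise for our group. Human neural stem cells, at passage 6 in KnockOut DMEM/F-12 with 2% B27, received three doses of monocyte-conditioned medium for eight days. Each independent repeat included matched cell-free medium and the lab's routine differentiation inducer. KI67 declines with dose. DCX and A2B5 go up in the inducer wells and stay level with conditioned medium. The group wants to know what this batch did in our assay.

Less proliferation with level lineage markers makes me check the culture conditions. That pattern can mislead when the recipients sit in Neurobasal/B27, which can hide differentiation, or when they have been passaged long enough to lose their glial response.

These were passage 6 cells in KnockOut DMEM/F-12 with B27, so neither concern applies. The inducer also raised both markers, which tells me that the cells and stains could register a change. I have no reason to thaw new stock or switch media to answer this question.

I'll do the ordinary analysis, fitting percent positive ~ conditioning × dose + (1 | experiment) separately for KI67, DCX and A2B5. I'll plot each dose against its cell-free control and give confidence intervals, so that everyone can see how large an increase we could have missed.

Provided the fits agree with the raw pattern, my summary will say that this batch reduced proliferation without detectably increasing early neuronal or glial markers over eight days. I'll list the line, medium and passage as usual and send it round.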